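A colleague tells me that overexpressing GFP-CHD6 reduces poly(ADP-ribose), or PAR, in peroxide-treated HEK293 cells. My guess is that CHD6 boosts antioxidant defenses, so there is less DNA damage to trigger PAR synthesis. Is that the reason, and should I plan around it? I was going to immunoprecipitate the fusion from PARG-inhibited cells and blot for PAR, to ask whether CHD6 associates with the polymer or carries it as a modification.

Plan around it, because the drop is strong and persists with PARG inhibited. Your explanation is the likely one, but it has not been demonstrated. CHD6 might instead compact chromatin or act at damage sites. Whichever is right, a blank immunoprecipitation excludes neither binding nor modification.

For association, incubate extract containing 5 µM PARG inhibitor with biotin-PAR streptavidin beads, wash and blot for GFP, alongside biotin-only, GFP-only and CHD4 controls. This recovers CHD6 but cannot show covalent attachment. Use the beads now, and postpone the modification question until you have inputs with clearly induced PAR.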